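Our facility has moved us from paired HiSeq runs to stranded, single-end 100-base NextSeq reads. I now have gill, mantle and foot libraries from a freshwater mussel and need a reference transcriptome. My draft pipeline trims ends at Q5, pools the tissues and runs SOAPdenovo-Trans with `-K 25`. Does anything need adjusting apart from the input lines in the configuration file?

What stands out is Q5 trimming feeding SOAPdenovo-Trans at k = 25. That combination can leave you with roughly half the conserved genes that stricter cleaning would give. The likely reason is that residual errors and adapters tangle the assembly graph, and single-end reads carry those too. Minimal trimming belongs with Trinity or Trans-ABySS, where it tends to add a little completeness.

Start again from the raw FASTQ files and correct them with Rcorrector, using `-s` for unpaired input. Then run Trimmomatic in SE mode with `ILLUMINACLIP:adapters.fa:2:30:10 SLIDINGWINDOW:4:15 MINLEN:30`, supplying your kit's adapters. Hold to those values even if only about three quarters of the reads survive.

Assemble the survivors at k = 25, then at k = 21 and across several k-mers, which can bring SOAPdenovo-Trans level with Trinity or ahead. Build a Trinity assembly as your benchmark.

Support for this threshold comes from paired plant reads, so keep one Q5 assembly as a control. Choose your reference by BUSCO completeness, intact open reading frames and the proportion of reads that align back.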